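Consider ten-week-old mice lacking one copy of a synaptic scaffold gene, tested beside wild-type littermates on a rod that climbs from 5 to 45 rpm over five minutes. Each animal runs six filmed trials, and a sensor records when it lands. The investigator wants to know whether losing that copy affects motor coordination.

A mouse keeps pace, may cling and circle, and eventually drops. Let T be the trial's duration and W the time to its first complete passive revolution, with W = T if none occurs. The remainder is R = T − W, so mean genotype differences obey ΔT = ΔW + ΔR.

The sensor gives only the sum, while stopping at W discards ΔR. Therefore, score both times and count revolutions. A deficit in W fits poor coordination. One confined to R, with fewer revolutions, suggests less ability or willingness to hang on.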